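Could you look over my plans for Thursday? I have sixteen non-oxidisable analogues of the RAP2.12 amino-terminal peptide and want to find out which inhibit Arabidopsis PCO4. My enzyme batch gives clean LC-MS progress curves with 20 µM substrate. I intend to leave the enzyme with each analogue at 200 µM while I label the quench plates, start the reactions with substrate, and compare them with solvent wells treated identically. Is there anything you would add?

Giving the candidate a head start is standard practice for catching slow binders, but here it can reverse your answer. PCO4 left with an unreactive mimic can become several-fold faster, enough to bury real inhibition. The working explanation is a more active conformation that lingers once substrate takes the mimic's place. Your solvent wells share the wait but lack that exposure, so they cannot correct it.

On Thursday, put the analogues in with the substrate, and base your decisions on that plate. Run a second plate with the analogues in the enzyme solution. Each plate needs its own solvent wells and unrelated-peptide wells.

Prepare the enzyme solution at pH 8 with 0.2 µM PCO4, 40 µM Fe(II) and 2 mM ascorbate. The substrate solution, in the same buffer, gets 40 µM substrate and 10 mM TCEP. Include 400 µM analogue in the appropriate solution. After six minutes apart at 25 °C, mix them one to one. Stop aliquots with formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes, and select the straight portion of every curve individually, because accelerated reactions bend early.

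Divide each slope by the solvent slope from its plate to obtain R. Advance analogues whose first-plate R falls short of one by more than the controls vary, then titrate them, still adding them with substrate. Values near one may conceal binders, as enhancement is not always eliminated. If R rises on the second plate, suspect priming, and if it drops, suspect slow inhibition.

Before describing anything as activation, check that it exceeds the unrelated peptide, which may give a modest lift itself. Measure freshly diluted enzyme too, since protection from decay also raises ratios. Finally, don't combine enzyme and substrate under nitrogen ahead of time, because that alone can as much as double the rate.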